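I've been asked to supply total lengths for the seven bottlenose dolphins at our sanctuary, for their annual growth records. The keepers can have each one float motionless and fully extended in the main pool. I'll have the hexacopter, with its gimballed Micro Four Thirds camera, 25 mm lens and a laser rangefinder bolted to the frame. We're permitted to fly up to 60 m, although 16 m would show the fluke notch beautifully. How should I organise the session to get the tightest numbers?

Height is the thing to settle first. With this equipment and this posture, lengths from 16 m scatter by around 2–3%, whereas those from 40–50 m scatter by around 1%. On a 2.5 m dolphin, that's roughly 6 cm versus 2.5 cm. How much I gain will depend on the rig and on who marks the pictures, but going up sacrifices little or no average accuracy. Some rigs even lose a tendency to read short. I can live with a less beautiful notch.

My order of work will be as follows.

1. I'll calibrate the lens beforehand, to get its true focal length and correct its distortion, and synchronise the camera clock with the laser log.

2. I'll hover at 45 m over each dolphin, point the camera straight down and take several pictures. I'll keep those in which the body is straight and both ends are visible.

3. Our laser leans with the frame, so I'll convert its range to vertical height using H = range × cos(pitch) × cos(roll), allowing for any vertical offset between laser and camera.

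4. I'll inspect the log for spurious values. Smoothing is a reasonable way to deal with them, though it could make my error bars look narrower than they should, so I'll save the raw log too.

5. I'll mark each image from rostrum tip to fluke notch and calculate length = pixels along the body × (sensor width ÷ image width in pixels) × H ÷ focal length. With sensor width and focal length in millimetres and H in metres, the answer is in metres.

6. I'll enter each animal's mean length in its record, along with the spread across separate hovers.

I'm asking the pilot to photograph all seven from 45 m.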